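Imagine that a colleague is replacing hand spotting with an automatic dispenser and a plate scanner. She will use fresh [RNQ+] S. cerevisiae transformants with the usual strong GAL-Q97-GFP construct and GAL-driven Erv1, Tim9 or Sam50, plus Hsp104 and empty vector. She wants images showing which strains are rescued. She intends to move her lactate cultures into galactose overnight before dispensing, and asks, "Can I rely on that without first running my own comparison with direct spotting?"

Yes, she can. Look at what she has kept: the yeast, its prion state, the toxic construct and the joint induction from GAL promoters. Her suppressors are also among those for which the overnight step is known to work. The dispenser puts drops on agar and the scanner takes their picture, so the biology is the same.

Now think about what she would see if she saved herself the night. Coming straight from lactate, those strains would give scattered colonies, Hsp104 included. Anyone looking at the scans might call them spontaneous escapers, although such colonies appear only with certain genes and ought to be counted against empty vector. After galactose preculture, the same suppressors grow across the whole spot, and inactive constructs still fail.

So she should give every culture one night in 2% galactose, and that includes the empty vector. In the morning she matches densities and dispenses tenfold dilutions onto galactose and glucose. She then scores as rescued each strain that outgrows that identically treated vector.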